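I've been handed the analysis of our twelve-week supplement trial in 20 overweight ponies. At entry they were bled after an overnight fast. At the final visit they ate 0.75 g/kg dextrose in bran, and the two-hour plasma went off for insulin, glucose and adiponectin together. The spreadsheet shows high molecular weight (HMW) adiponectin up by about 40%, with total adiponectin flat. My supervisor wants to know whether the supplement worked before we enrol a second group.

What matters most is that the entry samples were taken at rest and the final ones after glucose. That meal alone can raise HMW adiponectin by something like 20–50%, which covers our apparent benefit. The flat total is no reassurance, since it usually stays steady while the HMW fraction climbs.

I'll work in this order.

1. I'll confirm every draw time against the feeding records.

2. I'll search the freezer for pre-meal plasma from the final visit. If it exists, I'll assay it and compare it with entry, using those same samples for the HMW-to-total ratio.

3. If it doesn't, I'll ask for resting samples while the ponies are still on the supplement. Nobody knows how long the rise lasts, so a later draw on a test day won't do.

4. Wherever I have both tubes from one morning, I'll calculate two-hour minus pre-meal concentration for each pony. I'll run a Wilcoxon signed-rank test on those differences and set their size beside the claimed benefit.

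5. If I can't obtain resting values, I'll write that the effects of the supplement and the sampling cannot be told apart.

I won't rescue the numbers with a correction factor. I'd expect roughly one animal in three to show no rise, and mares and lighter ponies to rise more. Adding insulin status or the glucose and insulin responses as covariates is also unlikely to help, because they don't seem to predict the rise.

For the second group, I'll specify identical preparation at every visit, with no hay or concentrates for at least three hours and no lush grazing beforehand. We'll take blood for adiponectin, baseline insulin and glucose just before the bucket goes in, then take more at two hours for insulin and glucose. That means two needle sticks or a catheter, which I'll add to the owners' consent form.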